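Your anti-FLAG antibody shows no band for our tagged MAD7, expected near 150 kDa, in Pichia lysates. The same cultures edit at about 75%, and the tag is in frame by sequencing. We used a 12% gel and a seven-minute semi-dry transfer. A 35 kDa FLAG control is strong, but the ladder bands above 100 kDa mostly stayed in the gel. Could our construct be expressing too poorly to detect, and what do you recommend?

Poor transfer is much more likely than poor expression. Your large ladder bands stayed in the gel, so MAD7 probably did too. The control shows that the antibody works, and 75% editing shows that active protein is being made.

Use a 7.5% or gradient gel and wet transfer to PVDF, at 100 V for 90 minutes with cooling or 30 V overnight at 4 °C, with 10% methanol and up to 0.05% SDS. Before blocking, check the large markers and stain with Ponceau S.

If transfer is good but the band is still missing, prepare a TCA extract from log-phase cells under selection to limit proteolysis, and run an untagged control alongside. Efficient editing needs little nuclease, so a faint signal may need FLAG immunoprecipitation.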